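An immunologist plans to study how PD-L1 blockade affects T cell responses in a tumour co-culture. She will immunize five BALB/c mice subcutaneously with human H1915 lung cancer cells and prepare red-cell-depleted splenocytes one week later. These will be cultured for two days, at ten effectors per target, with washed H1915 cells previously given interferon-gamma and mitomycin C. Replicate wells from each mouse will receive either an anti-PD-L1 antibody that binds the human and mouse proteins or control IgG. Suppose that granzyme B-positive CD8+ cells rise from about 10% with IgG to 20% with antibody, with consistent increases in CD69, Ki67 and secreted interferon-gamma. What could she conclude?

Granzyme B, CD69 and Ki67 report activation and cycling, whatever the trigger, so it is fair to ask whether the antibody or culture could activate cells indiscriminately. Background from serum, cytokines and human cells is shared with the IgG wells. PD-L1 blockade also mainly releases a brake on T cells already receiving a receptor signal. Without recognition, you would expect little change, and recruiting another tenth of all CD8 cells in two days would take a substantial stimulus. With a low-endotoxin antibody and matched IgG, that artefact is unlikely.

The antibody can also block PD-L1 on mouse antigen-presenting cells, which may present H1915 material. That could contribute substantially, but it is still PD-L1 blockade and only leaves the site of action open.

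She could reasonably conclude that PD-L1 blockade enhances CD8 activation, proliferation and effector differentiation in these primed splenocyte co-cultures, roughly doubling the granzyme B-positive fraction. The likeliest explanation is a stronger recall response to the immunizing cells. Because those cells are human, this is a response to xenogeneic antigens. Claiming H1915 specificity would need unrelated-target and no-target wells, and claiming better killing would need a cytotoxicity assay.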